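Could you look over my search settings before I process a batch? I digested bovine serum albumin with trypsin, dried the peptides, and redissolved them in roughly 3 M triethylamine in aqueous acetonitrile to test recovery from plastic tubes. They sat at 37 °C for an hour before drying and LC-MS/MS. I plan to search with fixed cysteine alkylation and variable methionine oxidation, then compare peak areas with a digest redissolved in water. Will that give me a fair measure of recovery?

It may not, because some peptide could change mass and be counted as lost to the plastic. Triethylamine can contain acetaldehyde even when newly purchased or distilled. This condenses with free N-termini, giving Schiff bases that your settings would miss.

First, add a variable peptide N-terminal modification of C₂H₂, +26.016 Da. Extract both forms of each peptide, which are 13.008 apart in m/z for doubly charged ions. Check convincing matches for accurate mass, shifted b ions and unchanged y ions. Lysine might react too, but start with the N-terminus.

Next, repeat the recovery test with scavenged reagent. Mix n-propylamine into your 3 M solution at 210–270 mM, or 7–9 mol% of the triethylamine. Leave it for 20 minutes at room temperature, and only then add it to the peptides. Run water and untreated triethylamine alongside it. The adducts should appear only with untreated reagent.

This chemistry has been characterized on few peptides, and it can partly reverse during workup, so let those controls show its extent in your digest. Calculate recovery from the pretreated samples once you have confirmed suppression.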